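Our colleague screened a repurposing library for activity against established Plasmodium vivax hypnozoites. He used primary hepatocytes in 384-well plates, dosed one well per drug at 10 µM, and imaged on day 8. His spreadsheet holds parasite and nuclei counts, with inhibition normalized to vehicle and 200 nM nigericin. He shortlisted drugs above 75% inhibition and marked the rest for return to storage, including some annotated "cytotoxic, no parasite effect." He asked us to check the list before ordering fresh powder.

Put every drug that removed roughly 20% or more of the host nuclei back on the retest list, however little inhibition it showed. His annotation assumes that an effective drug always lowers the count. Yet damaged hypnozoites stay visible until cleared, and clearance often fails in poisoned hepatocytes. A drug that works at 1 µM and harms the host at 5 µM can look useless at 10 µM.

If wells are scarce, he should try these drugs at 1 and 0.1 µM first. Promising ones should join his nontoxic hits in twelve threefold dilutions from 50 µM, in duplicate, with nuclei recounted. He should find the concentration causing 20% nuclei loss, then fit a sigmoid without the points that show both toxicity and rebound, while leaving them on the plot.

Only reproducible inhibition without nuclei loss should count. That applies to his shortlist too, since even modest toxicity can lower parasite numbers nonspecifically.

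Most toxic drugs will probably prove nonselective. The recovery rate is unknown, and the mechanism is unproven, so he should check that any rebound tracks host damage.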